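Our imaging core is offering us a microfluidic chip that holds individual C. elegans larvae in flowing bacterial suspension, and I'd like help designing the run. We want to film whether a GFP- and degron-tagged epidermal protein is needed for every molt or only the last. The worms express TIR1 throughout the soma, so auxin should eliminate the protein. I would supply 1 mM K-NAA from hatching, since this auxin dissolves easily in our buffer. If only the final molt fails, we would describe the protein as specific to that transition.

Most people would begin by watching the GFP fade and then trust whatever the movie showed. Fading is not enough. In larvae with soma-wide TIR1, 1 mM K-NAA removes the nuclear receptor NHR-25 from seam cells and vulval precursors at least as fast as the auxin IAA. Yet on 4 mM plates, IAA arrests most of those larvae and K-NAA arrests none. Timing shifts too, as depletion of the growth regulator DAF-15 stops larvae one stage sooner on IAA. The advantage is not always IAA's, since depletion of the molting regulator NHR-23 kills some larvae only on K-NAA.

It is not settled whether such differences extend to liquid, to 1 mM or to your protein. If they do, an earlier requirement could go unseen, so build the comparison into the chip.

1. Prepare four feeds containing 1 mM K-NAA, no additive, 1 mM IAA, or ethanol matched to the IAA feed. A 400 mM IAA stock in ethanol gives 0.25% solvent.
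2. Divide one batch of synchronized first-stage larvae among them, using separate fluid lines and equal food, flow and temperature.
3. Run the untagged TIR1 parent in all four feeds to detect harm from the chemicals or the device.
4. Follow at least 100 animals per condition for four days, over several loadings if necessary. Score each molt, any arrest and its stage, and adult gonads.
5. Wait at least two hours after adding auxin before assessing GFP loss.
6. If the auxins disagree, repeat with fresh solutions and report each without pooling.
7. If neither disturbs the early molts, check GFP at those stages at 1 mM. Remaining signal makes that negative inconclusive. If it is gone, trace protein could still suffice, so examine a null allele before calling it dispensable early.

If both auxins give the same molting defect and the controls are healthy, film the rest of that series with K-NAA.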